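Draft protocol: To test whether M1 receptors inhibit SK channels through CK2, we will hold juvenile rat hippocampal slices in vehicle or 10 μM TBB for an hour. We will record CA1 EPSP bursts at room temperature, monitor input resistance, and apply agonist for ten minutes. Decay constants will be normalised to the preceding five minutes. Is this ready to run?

Comments: The conclusion depends on one inhibitor acting on just one of the processes that shape the readout. If it reaches another, both effects get the same label. In sea urchin embryos, excess Smad6 suppresses Nodal signalling as well as its intended target BMP, probably through related machinery, so the resulting body pattern overstates BMP's role.

Here the shared readout is decay. CK2 inhibitors can lengthen it by themselves, TBB by roughly 40%, and TBB can do so with SK blocked, possibly through NMDA receptors. An already long EPSP may barely respond while the agonist still halves SK current. You would wrongly implicate CK2, and neither normalised values nor input resistance would warn you. Not every laboratory finds this, so check it and change the primary measurement.

1. Follow raw decay during a 20–30 minute TBB wash-in, with and without apamin.
2. Voltage-clamp pre-incubated cells by perforated patch in 1 μM TTX and 10 μM XE-991.
3. Step from −50 to +10 mV for 100 ms, measuring the return tail at baseline, in agonist and in 100 nM apamin.
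4. Subtract the apamin value from both others, and divide agonist by baseline. A CK2 requirement should bring this fraction nearer 1 in TBB than in vehicle.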